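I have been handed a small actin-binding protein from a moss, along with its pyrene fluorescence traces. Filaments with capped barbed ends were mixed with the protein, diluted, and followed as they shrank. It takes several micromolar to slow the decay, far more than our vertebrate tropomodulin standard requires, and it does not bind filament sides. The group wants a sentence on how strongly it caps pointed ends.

Every trace here follows shrinking ends. Blocking growth can take a hundredfold less protein, so this one might still rival tropomodulin. That gap is known from just one family, so I need to measure it.

I will incubate barbed-end-capped seeds with each protein, from low nanomolar to micromolar, then add 2 µM pyrene-labeled monomer. Initial slopes, divided by the capper-free slope, go into r = 1 − A·c/(K + c), with concentration c and maximal inhibition A. I will report K as an apparent dissociation constant, listing protection against shrinkage separately.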